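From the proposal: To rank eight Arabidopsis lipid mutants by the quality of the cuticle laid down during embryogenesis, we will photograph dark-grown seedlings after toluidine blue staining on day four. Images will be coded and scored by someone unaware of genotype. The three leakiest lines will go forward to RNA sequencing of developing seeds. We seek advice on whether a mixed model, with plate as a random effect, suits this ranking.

Reviewer's comment: Scorer bias is adequately handled by coding the images. My difficulty is that the score belongs to a later period of life than the claim. When material changes between its formation and its assessment, the score combines initial quality with later deterioration, and no statistical model can separate them from that one measurement.

In this design the intervening change is rapid growth after germination, which possibly exposes weaknesses that caused no leak in the seed. A cutin-deficient line can give clearly permeable seedlings from embryos that resemble wild type. Nobody knows how common this is, but any such line would rank too high, and you could spend the sequencing budget on seeds whose barrier works.

Please base the ranking on dissected embryos, with seedlings as supporting evidence. Tag opening flowers, and stain a wild-type time course to choose an age at which embryos are fully expanded, still immature and largely dye-proof. Exclusion begins only around mid torpedo, long after the surface looks continuous, so confirm the stage of every mutant or a slow developer will also rank too high. Stain undamaged embryos in baskets for one minute in 0.05% toluidine blue with 0.4% Tween 20, and wash five times. Score many per line, since a true defect may appear in only about half. Then model the fraction of embryos stained, with parent plant as the random effect, and select lines from that.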